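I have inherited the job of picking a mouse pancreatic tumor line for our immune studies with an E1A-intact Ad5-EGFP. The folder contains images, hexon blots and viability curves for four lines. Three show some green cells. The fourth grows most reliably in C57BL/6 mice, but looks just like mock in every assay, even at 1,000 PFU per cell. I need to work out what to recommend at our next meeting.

Human adenovirus can enter a mouse cell and stall after early gene expression, leaving no EGFP, hexon or death to see. So although I was about to cross off the fourth line, nothing in this folder shows that entry failed. Such cells can still make E1A, raise MHC I and CD80, and form tumors that respond to treatment.

What I need is an E1A blot. I'll infect at 0, 10, 100 and 1,000 PFU per cell beside A549 cells, harvesting at 24 and 48 hours. Could a band come from the inoculum? An immediately washed sample will tell me. Faint bands will go to RT-qPCR with a no-reverse-transcriptase control.

I'll keep everything with new E1A, and reject a line only if it stays negative at the top dose while A549 works. Then I'll stain live cells for both surface markers at about 100 PFU per cell, without an EGFP gate.

This behavior is known from just one line and backbone, so my recommendation must include an efficacy check in immunocompetent mice.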